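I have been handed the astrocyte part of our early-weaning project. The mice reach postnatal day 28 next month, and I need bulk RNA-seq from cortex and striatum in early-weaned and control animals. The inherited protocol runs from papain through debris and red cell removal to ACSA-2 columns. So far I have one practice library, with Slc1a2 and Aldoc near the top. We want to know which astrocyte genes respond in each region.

A library like this averages whatever stuck to the magnet. At this age, that can be roughly 60% astrocytes and a third O4-positive oligodendroglia, which survive debris removal and probably bind because some carry ATP1B2, the ACSA-2 antigen. Abundant Slc1a2 therefore tells me only which cells predominate, and another ACSA-2 column would recapture the same passengers.

I need them gone before any astrocyte beads go in. After Fc blocking, I will incubate with anti-O4 beads for 15 minutes at 2–8°C, wash, and run an MS column. **My astrocytes will be in the flow-through and washes.** I will spin those down, label with ACSA-2 beads and select twice.

I can plan on about 85% astrocytes and 6% O4-positive cells, but the evidence is thin. I will split a pilot suspension, deplete half, and compare yield and ACSA-2, O4 and viability staining. Much above 5–10% O4 means titrating or depleting again. I must check both regions in both groups, since uneven carry-over could pass for a weaning effect.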